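The strongest setting on a process is often well past the most productive one. Think of making bacterial extract for cell-free protein synthesis. You need ultrasound to break the cells, but double the ideal energy and the extract loses activity, perhaps because you have liberated material that interferes.

Or think of introducing a gene-editing plasmid by bacterial mating. More donors ought to mean more edited cells, yet recipients can die from being mated over and over. A gene that blocks repeat mating protects them. In each example, the very thing that makes the product also imposes a cost.

Now, here is a choice for you.

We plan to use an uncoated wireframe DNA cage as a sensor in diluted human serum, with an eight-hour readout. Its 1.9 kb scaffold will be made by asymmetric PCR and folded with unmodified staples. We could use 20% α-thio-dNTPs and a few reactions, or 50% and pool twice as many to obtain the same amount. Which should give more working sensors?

The second offer buys a stronger treatment and assumes that its only price is quantity. But intensifying a step can also degrade the quality of what emerges, and making more won't fix that. Substitution is our ultrasound, or our donor excess, and the folded cage is what may get hurt. I suspect that the 50% route would give you a full tube and fewer sensors.

Why favour 20% in particular? Analogy can't tell you that. Small wireframes in mouse serum simply do best at about 15–20%, with twice the unmodified survival at ten hours. They begin misfolding by 35% and fold badly at 50%, possibly from weaker pairing. We have no known equivalent of the protective gene, and extra staples show no benefit. So start with 40 µM α-thio and 160 µM normal nucleotide per base. Because your cage and serum differ, bracket that with 0, 10, 15 and 35%, and compare folding and survival.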